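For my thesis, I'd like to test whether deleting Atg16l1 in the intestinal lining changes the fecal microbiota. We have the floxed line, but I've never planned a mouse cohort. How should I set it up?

Compare Villin-Cre-positive Atg16l1 flox/flox mice with Cre-negative flox/flox littermates, spread across many litters and cages. Mother and cage often influence the microbiota more than genotype does, so separately bred colonies won't answer your question.

Choose your Villin-Cre by stock number. I'd use JAX 021504, since the constitutive Robine line (20Syr) can leave normal crypts whose secretions may mask a microbiota change. Cross it to your line, then backcross to obtain Cre-positive flox/flox males. Deletion varies between floxed alleles and labs, so before expanding, stain small intestinal and colonic Swiss rolls from a few knockouts for ATG16L1, and change drivers if positive patches recur. Mate the males with Cre-negative flox/flox females, giving half knockouts and half controls, all with normal mothers. Allow eight to ten months to reach sampling.

- At weaning, house by sex and genotype, with two or three mice per cage. Mice eat each other's feces, so cohousing can hide a difference. If space allows, add mixed cages to see whether the effect survives sharing.
- Aim for about eight cages per genotype, balanced for sex and drawn from at least six litters. Cages are your real replicates, so refine this with a statistician, especially if you want sex-specific results.
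- Keep diet, water, bedding and rack the same, and record norovirus and Helicobacter status. Murine norovirus can influence Paneth cell defects in Atg16l1 mutants.
- Collect two or three fresh pellets per mouse at weaning and at 8 and 12 weeks, at the same time of day and interval after cage change. Freeze on dry ice and store at minus 80°C.
- Extract with bead beating in randomized batches, including blanks and a mock community. Sequence 16S V4 at roughly 20,000 or more reads per sample, or choose shotgun sequencing if you need species or gene content.

Pick one primary outcome beforehand, such as community composition at 12 weeks, and account for cage and litter in the analysis. Check ear clips for germline deletion, and confirm protein loss in isolated epithelium.

At the endpoint, recheck for undeleted crypts, bank ileal contents and mucosa, and fix ileum for lysozyme staining, because Paneth cell effects may barely show in feces. If you need adult deletion, Villin-CreERT2 lets each mouse provide its own baseline, but validate it separately and give tamoxifen to both groups.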